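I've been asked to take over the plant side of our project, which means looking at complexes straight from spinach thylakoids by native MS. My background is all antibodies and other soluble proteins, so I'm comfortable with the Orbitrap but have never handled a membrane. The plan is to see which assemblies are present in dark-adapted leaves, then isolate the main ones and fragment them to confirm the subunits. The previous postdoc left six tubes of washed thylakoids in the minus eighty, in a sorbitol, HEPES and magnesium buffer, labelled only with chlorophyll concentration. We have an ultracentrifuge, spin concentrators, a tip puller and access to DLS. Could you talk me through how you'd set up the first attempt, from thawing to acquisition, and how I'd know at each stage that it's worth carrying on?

I'd use one tube to make small vesicles and aim first for one assignable complex. Check that the leaves were dark-adapted, since otherwise these tubes are only good for practice. You'll also need strong source activation, as on a UHMR, to release complexes before the quadrupole.

Thaw on ice under dim green light. Protein is roughly five times the chlorophyll by mass, so take about 0.5 mg of chlorophyll. Dilute into cold 200 mM ammonium acetate, pH 7.5, pellet at 10,000 g for ten minutes and repeat once. Expect a green pellet and a nearly colourless supernatant. Removing magnesium unstacks the grana and can rearrange supercomplexes, so keep some starting material for blue native PAGE.

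Resuspend in 2 mL and probe sonicate in ice water at low amplitude, two seconds on and ten off, for a minute of total sonication. Nitrogen cavitation is gentler if you can borrow a bomb, and extrusion also works. Clear at 10,000 g and carry on if the supernatant stays green and DLS shows mostly 100 to 200 nm. Chlorophyll absorbs red lasers, so dilute well for DLS. Adjust to about 1 mg/mL protein and recheck after an hour. If it clumps, try 5% (v/v) glycerol or 0.5 mM magnesium acetate, accepting that peaks may broaden.

Spray that day from 2 to 4 micron tips at 1.2 to 1.6 kV, with the capillary near 250 °C, low resolution and m/z 2,000 to 20,000. Step in-source trapping from 50 to 300 V, averaging several minutes each. Lipid clusters should give way to charge series, probably including light-harvesting proteins. Thylakoids have so little lipid per protein that you may need no supercharger to help ejection. If release is weak or the spray fades, try 5% glycerol first, since it supercharges mildly as well as stabilising vesicles. It may not suit thylakoids, so compare with and without at identical settings. If still only lipid appears, try the stronger glycerol carbonate at 1 to 2%, checking against untreated sample for dissociation.

Once a series repeats across two tips and the spray lasts twenty minutes, isolate it and ramp HCD. Allow for pigments and transit peptide removal when matching masses. If nothing resolves, solubilise some membranes in 1% alpha-DDM and fractionate on a sucrose gradient for easier reference spectra.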